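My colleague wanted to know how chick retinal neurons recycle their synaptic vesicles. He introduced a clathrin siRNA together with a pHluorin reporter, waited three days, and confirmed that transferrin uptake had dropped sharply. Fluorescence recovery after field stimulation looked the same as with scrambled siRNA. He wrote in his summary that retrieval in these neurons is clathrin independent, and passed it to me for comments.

The claim is premature, because transferrin uptake can fail long before retrieval does. In mouse neurons, retrieval can cope with a quarter of normal clathrin but collapse around an eighth, even when warm. He should extend the knockdown to at least 90% loss, sampling daily beyond 70%. At each point, he should divide background-subtracted clathrin staining by that of untransfected neighbors, then plot uptake and retrieval rate against this ratio. Unchanged retrieval shows tolerance only of the depletion reached. Evidence across labs is mixed, so he must find the chick thresholds himself.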